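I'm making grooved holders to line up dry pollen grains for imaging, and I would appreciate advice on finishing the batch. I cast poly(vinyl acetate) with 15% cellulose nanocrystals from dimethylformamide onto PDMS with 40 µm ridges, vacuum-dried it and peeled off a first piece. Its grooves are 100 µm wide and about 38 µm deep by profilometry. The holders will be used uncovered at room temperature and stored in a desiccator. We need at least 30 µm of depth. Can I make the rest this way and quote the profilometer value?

Yes, keep casting, drying and peeling, and report the depth you measure.

This composite causes trouble when it is made into enclosed channels by soaking it in water and bonding on a cover with heat. Unpressed grooves then keep only about a quarter to a half of their depth, which is why such films are pressed on the mold at 90 °C for an hour beforehand. Your holders stay dry, uncovered and at room temperature, so the profilometer is seeing them in the state in which you will use them. Pressing would add work and leave the grooves somewhat shallower.

Here is how I would finish the batch.

First, clean and level the mold, and cast the same volume of the same dispersion each time. That keeps the thickness consistent and makes focusing easier.

Second, dry under vacuum at 60 °C for one week to remove the dimethylformamide. Keep forming the grooves by casting, because embossing a flat film at 90 °C copies very little of the ridge height.

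Third, let each film cool, then peel the flexible mold away slowly along the grooves. The dry composite can be brittle, so support it on a flat surface.

Fourth, scan across several grooves at the center and edges of each holder. Level each trace against the flat areas on either side, and make sure the stylus reaches the floor. Accept holders whose grooves all meet your 30 µm requirement.

Fifth, report the mean depth and its spread, stating that the films were measured dry after demolding. Your first piece has a comfortable margin.

Finally, store the holders flat in the desiccator, and load one with pollen to confirm that the grains sit as you want under the objective. You can then put the batch into use.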